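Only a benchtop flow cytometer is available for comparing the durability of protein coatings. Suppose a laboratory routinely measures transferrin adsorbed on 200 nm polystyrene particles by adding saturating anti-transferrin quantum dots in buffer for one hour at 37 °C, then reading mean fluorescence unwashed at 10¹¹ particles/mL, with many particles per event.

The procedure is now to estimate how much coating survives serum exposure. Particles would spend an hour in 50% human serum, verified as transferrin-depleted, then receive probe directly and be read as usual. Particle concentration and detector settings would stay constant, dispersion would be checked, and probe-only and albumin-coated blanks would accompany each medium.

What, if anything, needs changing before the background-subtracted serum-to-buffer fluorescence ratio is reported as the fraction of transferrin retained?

I need fluorescence per retained transferrin molecule to be the same in both media for this ratio to be a retained fraction.

Serum's own transferrin would compete for the probe, but depletion is verified. Aggregation would alter event brightness, but dispersion is checked. Having many particles per event makes the signal depend on concentration, which is fixed. Autofluorescence, free dots and nonspecific sticking are represented in the matched blanks.

What about transferrin that comes off and stays in the tube? It can bind probe, but the total amount of transferrin has not increased, so a true probe excess should remain an excess. However, those complexes still pass through the illuminated volume, and I can't assume that an unwashed reading cleanly excludes them.

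Next I have the serum itself. It is there to challenge the coating, but because probe goes in directly, it is also the staining medium. Quantum dots are nanoparticles too, and they will spend an hour at 37 °C in roughly 30 to 40 mg/mL protein. They may acquire their own protein layer, obstructing their antibodies or changing their brightness. A dose that saturates in buffer need not saturate there. My blanks contain no transferrin, so they cannot reveal lost specific binding. A fully intact coating could therefore appear badly eroded.

Could I just wash the particles and stain in buffer? That would protect the dots and remove released transferrin. But serum proteins can also adsorb between and over the transferrin molecules, and tightly bound ones will survive washing. A bulky probe could then miss transferrin that is still present. I would be measuring accessible transferrin, whereas the claim concerns how much remains.

To measure that, I want a label that needs no access after exposure. A small covalent dye on transferrin would work with the same cytometer, and sparse labelling should limit self-quenching, although the dye could itself alter adsorption.

I won't report the proposed ratio as retention. I'll coat with sparsely dye-labelled transferrin, expose to serum or buffer, wash both identically into buffer, and compare background-subtracted fluorescence at matched particle concentration. Beforehand, I'll use the existing quantum dot assay in buffer to confirm that labelled and unlabelled transferrin give comparable coatings after washing.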